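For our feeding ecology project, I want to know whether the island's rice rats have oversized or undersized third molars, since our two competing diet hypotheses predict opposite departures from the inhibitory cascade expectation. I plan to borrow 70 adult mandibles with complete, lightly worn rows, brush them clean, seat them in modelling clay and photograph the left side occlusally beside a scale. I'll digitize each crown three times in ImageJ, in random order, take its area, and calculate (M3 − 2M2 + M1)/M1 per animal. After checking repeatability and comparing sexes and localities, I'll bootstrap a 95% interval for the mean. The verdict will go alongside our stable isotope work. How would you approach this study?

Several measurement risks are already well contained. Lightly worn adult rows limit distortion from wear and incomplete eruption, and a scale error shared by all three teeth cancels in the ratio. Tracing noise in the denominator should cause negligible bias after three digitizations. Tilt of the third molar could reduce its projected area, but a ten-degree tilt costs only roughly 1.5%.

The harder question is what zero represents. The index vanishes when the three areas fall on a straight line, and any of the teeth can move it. That line is the baseline both hypotheses specify, so testing against it is appropriate. However, a row that is straight in area need not be straight in length, which is also a defensible measure of tooth size. Could that choice decide which hypothesis wins?

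If all three crowns had the same width and a similar outline, the two indices would agree. Rodent molars generally change shape along the row, though. A second molar that is shorter than the first but slightly wider raises the area prediction, and the effect is doubled because the formula counts M2 twice. A narrow third molar meanwhile loses area without losing length. Both effects push the area index below the length index, so a modest excess by length could become a deficit by area. Whether that happens on this island is unknown, but the dietary verdict rests entirely on the sign. Good repeatability and agreement between sexes and localities would give no warning, since every check uses the same measure.

Add maximum mesiodistal length and buccolingual width to each digitization, and calculate the index and its 95% interval separately for length and area in the same 70 animals. Declare the third molar oversized or undersized only if both intervals exclude zero in the same direction. Otherwise, state each result with its measure and inspect the width ratios, leaving the dental verdict on diet open.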